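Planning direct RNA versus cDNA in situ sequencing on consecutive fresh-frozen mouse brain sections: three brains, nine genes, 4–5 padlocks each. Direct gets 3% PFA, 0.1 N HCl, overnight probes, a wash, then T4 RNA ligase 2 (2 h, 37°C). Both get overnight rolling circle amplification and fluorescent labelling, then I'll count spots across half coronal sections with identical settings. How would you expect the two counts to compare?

I start with where molecules get lost. The cDNA route depends on reverse transcription in fixed tissue, which copies only a fraction of transcripts into usable targets. Direct probing skips that loss, so it should win unless another step gives the advantage back.

Going through the handling, I see that PFA masks some RNA while anchoring it, and that brief HCl opens the tissue with little RNA damage. Both routes face similar trade-offs there. Overnight incubation allows some RNA breakage, but each padlock needs only a short intact stretch, and the wash should leave matched probes bound. The ligase is more particular: T4 RNA ligase 2 seals efficiently when the padlock's 3′ end is a ribonucleotide, and poorly when it is DNA. I take the enzyme choice to mean the usual chimeric padlocks, and phi29 polymerase copies through a single ribonucleotide well enough.

Then I wonder whether probes or labels sticking to coated glass, or tissue autofluorescence, could inflate the direct count. A stuck padlock gives no bright product unless it is circularised, which is inefficient without a template, and the wash removes most free probe before ligase arrives. To fake even a threefold advantage, false spots would have to make up two thirds of the direct count. That seems very unlikely, particularly as both arms share the labels and autofluorescence. Counting within a tissue outline and checking that genes follow their expected anatomy would expose background on that scale.

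I expect direct RNA to give clearly more spots in all three brains, as a rough estimate two to five times as many, with the same regional patterns and a ratio that varies by gene. Merging spots may compress the gain for the most abundant transcripts, but I would read the excess as a real improvement in detection.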